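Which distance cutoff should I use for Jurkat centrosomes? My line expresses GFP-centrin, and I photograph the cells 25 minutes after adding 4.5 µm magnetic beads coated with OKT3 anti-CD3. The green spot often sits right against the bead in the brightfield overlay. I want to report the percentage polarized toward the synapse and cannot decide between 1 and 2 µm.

Jurkat cells can efficiently engulf anti-CD3 beads, so a bead beside the centrosome may be inside the cell. Neither cutoff distinguishes that from polarization toward a synapse.

Use flat glass instead. Settle OKT3-labeled cells on anti-mouse IgG-coated chambers for 15 minutes at 37°C, fix, add phalloidin and take z-stacks. Count centrosomes that are centered and at the glass in xz and yz views.

Uptake frequency is not established, so check yours in stacks with a membrane marker before trusting any bead scores. Your overlays alone show only proximity.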